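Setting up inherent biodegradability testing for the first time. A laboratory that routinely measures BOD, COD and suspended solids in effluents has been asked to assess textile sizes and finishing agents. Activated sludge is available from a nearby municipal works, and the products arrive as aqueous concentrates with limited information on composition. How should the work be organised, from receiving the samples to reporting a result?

Use the Zahn-Wellens test (OECD 302B), monitored by COD, which suits your existing skills, and confirm passes by oxygen uptake. Practise first on diethylene glycol.

On receipt, request safety data sheets, ask about preservatives, and measure dry solids, pH and total and filtered COD. A large gap between the CODs suggests insoluble material, better tested by respirometry (OECD 301F). Check chloride, which interferes with COD.

Collect sludge on the starting day, wash it twice and keep it aerated. Prepare 2 L vessels of the guideline's mineral medium with about 1 g/L sludge solids and product at up to 1,000 mg/L COD. Run duplicate products and sludge blanks, a diethylene glycol reference, and product plus reference to reveal inhibition. If it inhibits, lower the dose.

Aerate at 20 to 25 °C in dim light, keeping pH at 6.5 to 8 and oxygen above 1 mg/L. Mark the liquid level and replace evaporation before sampling. Measure filtered COD at the start, three hours, twice weekly, and days 27 and 28.

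Calculate blank-corrected removal against the three-hour value, reporting the initial drop separately as probable adsorption. The reference must reach 70% within 14 days.

Polymer fragments can sorb later, so even gradual removal above 70% may overstate biodegradation. Confirm in manometric BOD bottles with 100 to 500 mg/L solids (2.5 to 4 mg per mg test carbon) and enough headspace oxygen for product and sludge, measuring filtered COD there too. In this unstandardised test, look for blank-corrected uptake reaching 60% of dosed COD in 28 days.

Report the curve, controls, sludge source, final removal and oxygen uptake. Without uptake, state that biodegradation was not distinguished from sorption and may be substantially lower. Either result describes the whole product and can hide a persistent minor ingredient. Polyvinyl alcohol sizes depend strongly on sludge adaptation, so record whether the works receives textile effluent.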